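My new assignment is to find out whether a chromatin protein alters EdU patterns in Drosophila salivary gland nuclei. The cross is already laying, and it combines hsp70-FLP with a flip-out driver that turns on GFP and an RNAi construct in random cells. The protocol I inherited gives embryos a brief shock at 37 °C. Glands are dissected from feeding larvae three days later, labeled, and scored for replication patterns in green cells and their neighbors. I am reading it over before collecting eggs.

Heat shock followed by EdU in salivary glands makes me think about temperature. When hsp70-CycE is used to launch S phase, 37 °C spreads out the start, apparently because cells regain transcription unevenly. That experiment calls for half an hour at 35 °C in larvae nearing pupation, with dissection 70–90 minutes afterward.

Here, though, three days separate heating from labeling. The shock only supplies recombinase to make a permanent change in some cells. Any interruption of transcription will be long over, and the S phases I score will be natural ones that nobody is trying to align. Feeding larvae suit the question, because I need glands that are still endocycling.

I will therefore shock at 37 °C as usual, return the embryos to their normal temperature, and label on schedule. I will keep an unheated batch to check for spontaneous GFP clones. Then I will compare the frequency of each pattern between green and unmarked cells within glands, treating each larva as a replicate.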